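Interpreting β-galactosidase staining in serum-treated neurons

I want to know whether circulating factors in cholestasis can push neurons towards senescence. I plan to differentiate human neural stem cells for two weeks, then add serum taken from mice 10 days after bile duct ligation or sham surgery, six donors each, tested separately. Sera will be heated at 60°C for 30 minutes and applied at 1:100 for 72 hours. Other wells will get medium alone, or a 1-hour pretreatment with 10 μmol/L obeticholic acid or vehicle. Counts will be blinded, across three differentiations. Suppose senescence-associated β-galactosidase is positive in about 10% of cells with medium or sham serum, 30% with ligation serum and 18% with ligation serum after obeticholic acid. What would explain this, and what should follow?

Could mouse serum itself stress human cells? Sham serum is equally foreign yet matches medium alone, and heating inactivates complement, so species mismatch is an unlikely explanation. The tripling tracks cholestasis, and bile acids are plausible mediators because they survive heating and rise sharply after ligation. Obeticholic acid, an FXR agonist, removes about 60% of the excess, assuming vehicle has no effect.

Next, confirm senescence with p16, p21 and lamin B1 in identified neurons, deplete and restore bile acids, and test protection after FXR knockdown. The best explanation is that heat-stable circulating factors in cholestasis push these cells towards a senescence-like state, which obeticholic acid partly prevents.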